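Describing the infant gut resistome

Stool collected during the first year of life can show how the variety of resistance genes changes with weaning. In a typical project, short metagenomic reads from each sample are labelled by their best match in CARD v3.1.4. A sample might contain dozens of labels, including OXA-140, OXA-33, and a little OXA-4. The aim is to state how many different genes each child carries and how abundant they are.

A count of labels can exceed the count of genes, because a database may hold pieces of one allele under separate names. Here, OXA-140 and OXA-33 match OXA-4 exactly but are shorter. One gene can thus fill three rows, with its proper name on the smallest.

Begin by aligning each detected reference with its entire family. Combine any entry wholly contained in a longer one with that allele, retaining all candidates if several qualify. Let this containment choose the candidate, even when another member, such as OXA-1, is more commonly reported.

Then rerun the search keeping tied hits to see how many reads are ambiguous. Assemble each stool sample and accept an allele only when the complete gene distinguishes it. Map the reads back, since assembly may conceal a second, rarer allele. Variants with independently supported differences still count separately.

Calculate richness from the resolved genes. For abundance, count reads once, divide by full gene length, and divide again by 16S reads per base of 16S length. Record the merged labels, and repeat the reference check whenever the release changes.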